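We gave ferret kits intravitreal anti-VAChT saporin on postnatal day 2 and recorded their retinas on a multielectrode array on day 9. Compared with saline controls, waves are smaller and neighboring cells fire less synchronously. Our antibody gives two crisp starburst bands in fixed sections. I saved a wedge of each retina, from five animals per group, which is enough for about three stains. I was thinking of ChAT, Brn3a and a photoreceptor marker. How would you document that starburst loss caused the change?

An antibody's staining pattern shows where it binds in fixed tissue, while the lesion depends on which living cells take up the conjugate and succumb. In newborn ferrets, this kind of treatment can remove most horizontal cells, rivaling the starburst loss, although most ganglion cells remain and photoreceptors look normal. Your proposed panel would miss that, so the most valuable change is to replace the photoreceptor marker with calretinin.

1. Section each wedge vertically to expose all layers. Your tissue is already at the recording age, but make sure eccentricity matches between groups.

2. Stain for ChAT, calretinin and Brn3a, and counterstain with DAPI. Ferret calretinin labels A- and B-type horizontal cells as well as some ganglion cells. Hold back a few sections.

3. Score each class separately by its position and shape. Horizontal cells sit along the outer border of the inner nuclear layer, and a total calretinin count could conceal their disappearance. Measure retinal thickness from DAPI.

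4. Obtain cells per millimeter for each kit, then calculate loss as 1 − (treated density / control density). Put each class's loss and confidence interval beside the starburst figure. With so few animals, a real moderate loss can miss significance, so do not read that as sparing.

5. If horizontal cells seem depleted, stain the reserved sections for calbindin, which labels the A type. Agreement between markers makes reduced expression a less likely explanation.

6. Let the counts set your claim. If other classes are largely preserved, the starburst interpretation is supported. If one is substantially reduced, say that the treatment altered waves and that separating the starburst contribution needs an independent, more selective manipulation.

The evidence for horizontal cell loss is narrow, and neither its mechanism nor its effect on waves is established. Your sections will show whether it occurs with your regimen.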